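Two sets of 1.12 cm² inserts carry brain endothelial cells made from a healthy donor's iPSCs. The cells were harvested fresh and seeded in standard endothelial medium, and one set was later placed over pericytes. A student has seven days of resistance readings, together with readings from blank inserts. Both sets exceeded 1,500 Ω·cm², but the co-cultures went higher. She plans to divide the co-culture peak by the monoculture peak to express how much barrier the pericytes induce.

Start with how the reading arises. Current crosses normal junctions and imperfectly sealed spots in parallel, so their conductances per unit area add. In a simple model:

TEER = 1/(J + D)

Here J is junctional conductance and D is extra leak left by stressful replating. Her ratio is therefore:

(J + D in monoculture)/(J + D in co-culture)

Because J is tiny, an inconspicuous leak can equal it and halve TEER. If pericytes remove that leak, the ratio becomes two with no change in J. Confluence, normal junction staining and passing 1,500 Ω·cm² cannot exclude this. The procedure follows from minimizing D before asking about J.

1. Detach with Accutase for 15–20 minutes and pool the cells in endothelial medium. **Add 10 µM Y-27632 even though the cells are fresh**, because this ROCK inhibitor helps them attach and spread. Set aside an untreated portion beforehand for comparison.
2. Seed both portions equally on collagen IV/fibronectin-coated filters. A workable, unoptimized density is 3 × 10⁶ cells/cm².
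3. After 24 hours, replace the medium on both sides without inhibitor, so that the drug will not act on pericytes.
4. Move half of each set over pericytes, at about one per five endothelial cells. Use endothelial medium throughout and keep pericytes off the seeding surface, since either departure can ruin the barrier.
5. Read duplicate filters daily for a week in at least three independent differentiations. Calculate TEER = (reading − blank) × 1.12 cm². Report absolute peaks and curves divided by each differentiation's monoculture peak.

If pericytes only remove D, their benefit will appear only in untreated cells and end near the treated monoculture value. If they tighten the barrier further, they will exceed a high, stable treated control.

Support for the rescue explanation is narrow, and small additional gains remain possible, so she should test both predictions in her line. This reasoning concerns paracellular tightness and says nothing about transcytosis.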